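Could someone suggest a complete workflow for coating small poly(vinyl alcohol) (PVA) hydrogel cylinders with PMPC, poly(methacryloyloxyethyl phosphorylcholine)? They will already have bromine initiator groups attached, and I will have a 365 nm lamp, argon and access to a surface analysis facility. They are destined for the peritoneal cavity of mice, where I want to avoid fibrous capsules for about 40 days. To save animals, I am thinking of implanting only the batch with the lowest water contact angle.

**Best answer:** That shortcut would spend your animals on the worst batch. Micrometre-thick PMPC makes PVA wet perfectly, but in the mouse peritoneal cavity it draws a capsule several times thicker than uncoated PVA does. What you want is a nanometre layer of tethered chains. It makes little difference to the angle, attracts only a few immune cells and prevents encapsulation at 40 days.

The key ingredient is free initiator, which keeps the chains short.

1. Make an aqueous bath of 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate (the free initiator), 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr, and submerge the cylinders. You are aiming at a nominal ten repeat units, which does the job even if some other length might do it better.
2. Purge with bubbling argon for 30 minutes or more.
3. Expose to 365 nm light for 20 hours, then wash thoroughly.
4. Ask the facility to check for surface phosphorus. An unchanged contact angle does not mean the grafting failed.
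5. For a cheap screen, get optical profilometry on uncoated, short-chain and thick-coated samples. Keep them hydrated and hold the lens and scan area constant. If the thick coat is several times rougher than uncoated gel, put the short one into animals first. If it comes out smooth, both remain candidates. Should the short coat be much rougher than uncoated gel, try raising the free initiator and scan again. Treat roughness purely as a warning, since no cutoff has been validated and smooth, uncoated PVA usually gets encapsulated anyway.
6. Implant your candidates with two controls, uncoated cylinders and cylinders carrying initiator alone. After about 40 days, count how many have capsules and measure capsule thickness.

Keep the uncoated group even if numbers are tight, because it reveals whether a coating helps or harms. Carry forward only a batch that does better than that group.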